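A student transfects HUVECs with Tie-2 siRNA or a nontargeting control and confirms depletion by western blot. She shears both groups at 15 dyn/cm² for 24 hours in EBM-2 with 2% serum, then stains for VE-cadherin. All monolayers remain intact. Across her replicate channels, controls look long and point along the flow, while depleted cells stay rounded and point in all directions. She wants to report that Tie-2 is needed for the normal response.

**1. When can the flow medium hide a protein's role in this assay?**

It can do so when the target is VEGFR2. Depleting that receptor impairs HUVEC alignment and elongation in M199, with or without growth supplements, but impairs neither in EBM-2 with 2% serum, although shear still phosphorylates it there. An apparently dispensable protein therefore needs testing in both bases.

**2. Does that concern change her interpretation?**

No. Her target is Tie-2, which is required in both media, and its loss has produced a visible defect. Her monolayers are intact, so detachment does not explain the cell shapes. The ordinary comparison with controls is sufficient.

**3. How should she finish the analysis?**

She should fit ellipses to more than 500 cell outlines from at least five fields per channel and divide each major axis by its minor axis to obtain elongation. She then compares elongation, the parallel fraction and the perpendicular fraction between groups, using channels as replicates. If these confirm the images, she can report the requirement as planned.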